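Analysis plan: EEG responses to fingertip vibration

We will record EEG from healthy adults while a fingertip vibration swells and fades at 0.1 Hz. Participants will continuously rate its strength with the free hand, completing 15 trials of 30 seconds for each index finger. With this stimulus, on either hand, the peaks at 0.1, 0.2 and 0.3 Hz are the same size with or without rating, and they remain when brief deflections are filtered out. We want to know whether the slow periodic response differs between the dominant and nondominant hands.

The usual score is the sum of the responses at the fundamental and its harmonics, and its weakness is that it counts anything a concurrent task adds at those frequencies. Continuously rating a slowly cycling tone, for example, can add weak harmonics, so a sum could overstate the slow response. Brief transients that recur on every cycle can also enter the total.

Our vibration's harmonics are equally large without rating, and they survive transient removal. We will therefore treat them as part of the slow response and sum as usual.

1. We will high-pass filter the continuous EEG at 0.02 Hz, which preserves activity at the stimulation rate, and apply an average reference.
2. We will cut 30-second trials starting at the same point in the vibration cycle, using identical artifact criteria for both hands. Each trial will contain exactly three cycles.
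3. For each participant and hand, we will average the trials in the time domain and Fourier transform the average to obtain the amplitude spectrum, A. Its bins will be spaced by Δ = 1/30 Hz.
4. At 0.1, 0.2 and 0.3 Hz, we will subtract the local background by calculating B(f) = A(f) − [A(f − Δ) + A(f + Δ)]/2. None of these neighboring bins falls on another harmonic.
5. We will calculate S = B(0.1) + B(0.2) + B(0.3), keeping negative values so that the score is not biased upward.
6. We will average S over a symmetric set of central electrodes, chosen before the data are inspected, and test it against zero across participants for each hand.

The primary result will be the within-participant difference in S between the dominant and nondominant hands, assessed with a two-sided paired t-test and reported with its 95% confidence interval.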